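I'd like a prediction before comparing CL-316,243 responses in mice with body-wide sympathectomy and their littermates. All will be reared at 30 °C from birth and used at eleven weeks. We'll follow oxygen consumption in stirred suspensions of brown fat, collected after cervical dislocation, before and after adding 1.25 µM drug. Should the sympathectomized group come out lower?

Probably not. A lesion this broad can damage supporting functions, and that damage can masquerade as failure of the tissue being studied. Under pentobarbital, whole mice of this kind can respond poorly despite healthy brown fat, probably because the heart and lungs deliver too little oxygen. That is why their calorimetry is done awake.

For that to happen, though, the fat must be relying on an anesthetized animal's circulation. Your cells draw oxygen straight from the buffer. With warm rearing also preventing cold recruitment in the controls, expect similar responses. Run the groups side by side as usual, and read the rise over basal respiration as the cells' own responsiveness.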